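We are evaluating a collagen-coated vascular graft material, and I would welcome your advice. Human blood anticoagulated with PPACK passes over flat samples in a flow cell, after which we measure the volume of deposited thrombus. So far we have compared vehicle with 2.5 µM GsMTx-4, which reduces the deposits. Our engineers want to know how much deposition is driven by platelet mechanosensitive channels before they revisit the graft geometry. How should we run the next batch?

Your present comparison may blame too much on mechanics. That concentration of GsMTx-4 also removes about 40% of the calcium response through P2X1, an ATP receptor that helps build thrombi in whole blood. You need to measure the peptide's effect with that receptor shut off throughout.

Begin by showing that 1 µM NF449 eliminates the response to 10 µM α,β-methylene ATP in Fura-2-loaded washed platelets, with external calcium and 0.32 U/mL apyrase. Check your peptide alongside it.

Next, run each donor's blood over matched graft samples with vehicle (C), GsMTx-4 (G), 1 µM NF449 (N) or both (NG), keeping solvent constant. The deciding comparison is NG against N. Give the engineers 100 × (1 − NG/N), the reduction under P2X1 blockade, and 100 × (N − NG)/C, that reduction as a share of untreated deposition.

P2X1's contribution on your material is unknown, so inspect N against C. If they match, rule out desensitisation and inactive antagonist. Label the final result P2X1-independent, GsMTx-4-sensitive deposition, without assigning it to a particular channel.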